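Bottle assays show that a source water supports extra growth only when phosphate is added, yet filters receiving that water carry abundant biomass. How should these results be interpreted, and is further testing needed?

The two results are compatible. The bottles show that phosphorus limits growth in a fixed volume of that water, whereas a filter collects phosphorus from thousands of bed volumes, retains its cells and recycles nutrients within the biofilm. Judge the filter by its cumulative supply per gram, which is concentration × flow × time ÷ dry media mass. It also traps particles carrying phosphorus that the assay may miss, particularly if samples were filtered first. Even 1 microgram of phosphorus per litre can support roughly a billion bacteria per litre, so abundant biomass can build up on a very small supply.

The filters may nevertheless be phosphorus limited, since the amount of biomass says little about how fast it is growing. Limitation can also encourage extracellular slime, which adds bulk and headloss.

If the filters meet their removal targets with acceptable headloss, no further testing is needed. If removal is poor or they clog early, measure total and soluble reactive phosphorus in the actual filter influent with a low-level method, because upstream coagulation can strip much of it. High phosphatase activity relative to ATP on the media is useful supporting evidence.

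The decisive test is to dose one of two matched filters or pilot columns with about 10 to 20 micrograms of phosphorus per litre for four to eight weeks, comparing organic carbon removal, headloss and media ATP. If nothing improves, look at contact time, temperature and backwashing instead.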